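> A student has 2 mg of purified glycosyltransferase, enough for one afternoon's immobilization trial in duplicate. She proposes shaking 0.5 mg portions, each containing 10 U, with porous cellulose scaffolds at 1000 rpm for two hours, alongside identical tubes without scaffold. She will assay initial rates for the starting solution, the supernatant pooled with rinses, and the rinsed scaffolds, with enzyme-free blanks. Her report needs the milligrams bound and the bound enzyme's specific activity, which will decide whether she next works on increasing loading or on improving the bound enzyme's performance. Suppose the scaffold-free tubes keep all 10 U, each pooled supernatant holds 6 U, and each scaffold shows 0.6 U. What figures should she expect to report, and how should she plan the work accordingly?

Let's trace where her figures would come from. The stock has 20 U/mg, and 4 U disappear from solution, so she would write down 0.2 mg bound. Dividing 0.6 U by that gives 3 U/mg, or 15% of the free enzyme's specific activity, which would send her off to improve performance.

But nothing in that chain measures bound protein. Missing activity becomes milligrams only if the enzyme left in solution is as active as when it started. Could it lose activity without binding?

Ordinary instability and sticking to the tube look unlikely, since the scaffold-free tubes keep all 10 U. Loosely held enzyme is counted in the pooled rinses, and the blanks cover background from cellulose. What the control lacks, though, is a solid object being thrown around at 1000 rpm. A scaffold could act as a paddle, whipping in air and continually renewing the interface where proteins unfold. That damage would occur only in scaffold tubes and would be recorded as binding.

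Would it change her decision? If all the missing enzyme bound, she has 0.2 mg performing poorly, perhaps through bad orientation or slow diffusion in the pores. At the other extreme, just 0.03 mg bound at the full 20 U/mg, while 3.4 U were destroyed in the liquid. Both give exactly her readings, yet they call for opposite work. I can't tell which is nearer the truth, and duplicates would agree either way.

Measuring supernatant protein would help, but aggregates lost during handling could still pass for bound enzyme. I would have her run the trial, then wash the assayed scaffolds and measure their protein directly, by acid hydrolysis and amino acid analysis against an enzyme-free scaffold. That uses no additional enzyme.

She can confidently report 0.6 U per scaffold, a 6% activity yield, but should withhold 0.2 mg and 3 U/mg until the protein result arrives. If it is near 0.03 mg, she works on loading, with gentler mixing. If it is near 0.2 mg, she works on performance.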